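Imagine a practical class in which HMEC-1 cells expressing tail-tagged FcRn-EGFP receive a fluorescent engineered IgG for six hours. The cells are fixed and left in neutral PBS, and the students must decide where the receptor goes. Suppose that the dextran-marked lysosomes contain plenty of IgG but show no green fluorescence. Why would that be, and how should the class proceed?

**Does this mean that the receptor returned to the surface?**

That does not follow. In this system, such lysosomes can look GFP-negative although identically treated cells, once permeabilized, display GFP and ligand in LAMP-1-positive compartments. Absence alone demonstrates neither recycling nor destruction.

**What accounts for the dark lysosomes?**

There are two candidate explanations, and neither is confirmed. Acid quenches GFP, and the lumen may remain acidic until detergent admits the buffer. Or GFP may already be digested in the mature lysosomes that dextran marks, while persisting in late endosomes, which LAMP-1 also marks.

**What should the students do next?**

They should use the preparation that has already made the receptor visible. Working at room temperature, they fix for 15 minutes (3.4% paraformaldehyde) and permeabilize for 20 minutes (0.25 mg/mL saponin in neutral PBS). Next come 10 μg/mL anti-LAMP-1 and a fluorescent secondary diluted in 0.25 mg/mL saponin. They then image in neutral buffer, compare with ligand-free and untransfected cells, and assign receptor that overlaps LAMP-1 to "late endosomes/lysosomes".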